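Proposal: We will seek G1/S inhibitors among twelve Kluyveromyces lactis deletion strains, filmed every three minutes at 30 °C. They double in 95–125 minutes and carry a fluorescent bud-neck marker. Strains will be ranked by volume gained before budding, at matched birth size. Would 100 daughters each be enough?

Review: Your ranking depends on growth speed as well as waiting time, and these strains differ in speed. Any extra ingredient in a score can pick the winners. Software aligning tissue images, for instance, can prefer the wrong location because a boundary between glass and tissue inflates its agreement score. Here, slow growers could pass for inhibitor mutants, however many cells you film.

In Saccharomyces cerevisiae doubling in 86–124 minutes, equally sized newborns spend nearly equal times in G1, so slower ones gain less. I can only suspect this of your species. First film wild type on carbon sources spanning your growth rates, and see whether the curves of G1 duration against birth size coincide. If so, rank strains by G1 minutes at matched birth size, using at least 100 daughters each and 300 to confirm hits.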